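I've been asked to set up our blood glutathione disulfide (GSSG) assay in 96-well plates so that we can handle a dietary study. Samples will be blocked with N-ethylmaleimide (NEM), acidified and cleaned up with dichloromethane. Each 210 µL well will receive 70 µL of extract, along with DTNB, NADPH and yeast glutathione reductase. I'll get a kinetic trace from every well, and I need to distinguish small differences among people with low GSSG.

My wells will be one-third extract, so shrinking the reaction won't spare me the extraction penalty. With neutralized standards and yeast enzyme, dichloromethane takes away about half the cycling rate. Chloroform takes somewhat more and ethyl acetate the most, while octanol leaves nearly all of it. The exact loss in acidic blood extracts is unsettled, but I have little signal to spare.

Solvent dissolved in the water probably inhibits the reductase. Leftover NEM or acid could also explain it, and octanol works in either case.

I'll prepare everything in tubes. After diluting fresh blood tenfold in hypotonic buffer, I'll immediately block with 2 mM NEM for two minutes, add 5 µL of 60% trichloroacetic acid per 150 µL, and centrifuge. About 150 µL of supernatant gets three two-minute shakes with 750 µL of octanol, with a 30-second spin and removal of the top layer each time. The aqueous layer goes into 350 µL of 0.2 M phosphate, pH 7.4, with 5 µL of 2 M Tris base.

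Every plate will carry standards prepared that same way.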